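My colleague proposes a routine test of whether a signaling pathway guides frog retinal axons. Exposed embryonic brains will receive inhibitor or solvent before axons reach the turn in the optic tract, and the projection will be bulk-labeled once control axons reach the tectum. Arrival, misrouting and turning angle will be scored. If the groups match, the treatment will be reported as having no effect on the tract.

The treatment schedule is sound, but matching scores would not justify that conclusion. Interfering with signaling can leave many axons at the turn while others complete the journey. Such a brain passes for arrival and misrouting, and its angle may be normal too, although the tract narrows by around half.

I recommend one addition, using the same lateral images. After fixing landmarks, edges and an endpoint on pilot controls, a blinded scorer should measure straight across the tract at the turn and at its widest point afterward. Divide the second width by the first for every well-filled brain, however normal its tectum looks, and compare with the solvent group. A tract with nothing past the turn scores zero, and one that never reaches it is counted separately.

Keep the raw widths and notes on bundling, since spreading can either lower the ratio or disguise a stall. Reduced onward width with axons ending at the turn points to stalling and calls for a later look to check for delay. I would approve the plan with this ratio included.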